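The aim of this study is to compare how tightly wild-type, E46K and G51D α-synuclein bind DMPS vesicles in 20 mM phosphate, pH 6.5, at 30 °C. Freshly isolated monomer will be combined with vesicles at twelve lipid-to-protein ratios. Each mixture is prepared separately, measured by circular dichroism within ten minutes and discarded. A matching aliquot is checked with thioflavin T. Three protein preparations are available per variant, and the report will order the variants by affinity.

The data will be analysed as ordinary binding titrations. Comparisons of these proteins on DMPS do need 400–600 h of observation when the outcome is aggregation, since the mutants can overtake wild type in thioflavin T brightness after long quiet periods. Here each sample is measured within minutes and the outcome is monomer binding, so fibrils that would form days later cannot affect the ordering. No extended incubation is planned.

We will subtract the matching vesicle-only spectrum and convert the signal at 222 nm to mean residue ellipticity. The bound fraction will be expressed as (observed − free)/(fully bound − free). Each titration will be fitted with a binding model that accounts for depletion of free lipid, estimating the dissociation constant, the number of lipids per protein and the fully bound signal for that variant.

Samples with excessive scattering or raised thioflavin T fluorescence will be remade. If a curve does not approach saturation, we will report only a bound on its affinity. Variants will be compared using independent preparations as replicates, with confidence intervals.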